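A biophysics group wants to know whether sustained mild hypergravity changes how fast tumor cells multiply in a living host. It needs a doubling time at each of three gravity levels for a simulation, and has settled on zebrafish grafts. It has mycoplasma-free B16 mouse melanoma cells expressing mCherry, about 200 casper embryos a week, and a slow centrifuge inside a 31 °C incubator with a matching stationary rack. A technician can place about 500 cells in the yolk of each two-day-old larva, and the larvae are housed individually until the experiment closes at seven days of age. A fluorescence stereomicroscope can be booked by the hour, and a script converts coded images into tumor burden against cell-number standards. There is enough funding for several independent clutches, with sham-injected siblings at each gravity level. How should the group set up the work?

A doubling time exists only if the grafts grow, and that is the least certain part of this design. B16 cells at 31 °C are six degrees below their usual temperature, in a compartment with no internal blood supply, and the larva consumes most of that compartment during the five days available. Burden could easily stay flat or fall as death offsets slow division. Near zero growth, small measurement errors produce enormous or negative doubling times. Even a real gravity effect could reflect altered survival or yolk consumption, which the simulation would mistake for altered division.

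Other concerns are better covered. Two hundred embryos a week should allow useful groups after losses, and individual housing lets each larva serve as its own baseline despite variable injections. Sham siblings reveal autofluorescence and general harm from rotation, while the shared incubator limits temperature differences. Brief imaging takes little away from days of centrifugation. The cell-number standards, however, cannot show whether fluorescence comes from living cells, since mCherry can persist in debris. Neither more clutches nor more injected cells would rescue a graft that does not expand, and a larger mass might starve sooner.

The group should therefore spend its first clutch on a stationary pilot, imaging about thirty grafted larvae daily from three to seven days of age and dissociating grafted siblings at days three, five and seven to count viable mCherry cells. If counts and fluorescence rise together, by roughly twofold or more, it should randomize larvae within each later clutch to the three gravity levels and fit log burden over the interval of steady growth. Slopes should be compared with clutch as the replicate and only then converted to net doubling times. If viable cells do not increase, the gravity comparison should wait for a tumor line that grows at this temperature, such as a zebrafish melanoma.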